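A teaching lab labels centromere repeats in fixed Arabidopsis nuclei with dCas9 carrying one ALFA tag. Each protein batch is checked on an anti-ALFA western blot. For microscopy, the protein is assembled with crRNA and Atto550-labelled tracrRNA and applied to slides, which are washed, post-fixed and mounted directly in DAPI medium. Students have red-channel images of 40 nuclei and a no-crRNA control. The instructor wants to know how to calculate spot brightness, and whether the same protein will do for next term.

Start from where the light comes from. Suppose a spot holds N bound complexes, each giving an average signal q, on top of a background B. Its intensity is then I = Nq + B, so the specific signal is I − B.

Next, ask what sets q. When dCas9 is detected with an anti-ALFA minibody, which is a nanobody fused to rabbit Fc, and a fluorescent secondary antibody, q depends on how many antibodies the tags recruit. A short array then wastes signal, and six tags at each terminus give about twice the brightness of three at each.

These slides, however, never meet an antibody. The dye is on the tracrRNA, and each complex holds one tracrRNA however many tags it carries. Tag number therefore drops out of q, and the single tag serves only the blot.

Keep the existing protein and measure as usual. Using fixed, unsaturated exposures, take the mean red intensity of the spots and subtract the mean inside the same nucleus but outside the spots. Average across nuclei, and confirm that the control lacks comparable foci.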